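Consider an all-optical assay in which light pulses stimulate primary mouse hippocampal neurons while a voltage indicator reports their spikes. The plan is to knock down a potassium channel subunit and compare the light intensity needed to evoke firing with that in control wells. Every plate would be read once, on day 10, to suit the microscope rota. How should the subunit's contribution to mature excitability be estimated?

The measured effect is D(t) = knockdown(t) − control(t), at culture age t. Subtraction removes what the groups share, but D can still depend on t. For DPP6 knockdown in mouse cerebellar granule neurons, the conductance gap grows greatly between days 8–10 and two weeks, presumably through electrical maturation. Whether your optical threshold behaves similarly takes two ages to determine. Using sister cultures, measure about ten cells per group at days 8–10 and at days 14–18. Retain day 10 only if D and the controls both hold steady; if D grows or the controls move, start with days 14–18.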